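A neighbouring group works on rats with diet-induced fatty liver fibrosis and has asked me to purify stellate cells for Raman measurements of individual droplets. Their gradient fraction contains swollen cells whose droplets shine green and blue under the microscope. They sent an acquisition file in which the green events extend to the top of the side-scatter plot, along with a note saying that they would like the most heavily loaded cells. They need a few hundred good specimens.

What catches my eye is that green tail at the top of side scatter. In the equivalent mouse preparation, it mostly sorts out as opaque, diffusely fluorescent cells, leaving no individual droplets to probe. I shouldn't equate it with heavy loading, however pure it looks on a rerun.

My starting plan is to exclude that tail and keep the intermediate scatterers. This is untested in rats, so I have to verify it. I'll gate singlets brighter in green than both healthy rat cells and the dim events. Then I'll view scatter on a linear scale to spread the bands, using the 561 nm line if possible so that 488 nm-excited fluorescence cannot contribute.

Small collections from the intermediate and upper regions will go straight under phase contrast and green fluorescence. Counting 100–200 cells in each will show whether, and where, opaque cells take over. If they do, that becomes my cutoff.

Provisionally I'll assume half are usable, sort threefold extra plus an allowance for handling, and have the group measure visibly intact cells before the day ends.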